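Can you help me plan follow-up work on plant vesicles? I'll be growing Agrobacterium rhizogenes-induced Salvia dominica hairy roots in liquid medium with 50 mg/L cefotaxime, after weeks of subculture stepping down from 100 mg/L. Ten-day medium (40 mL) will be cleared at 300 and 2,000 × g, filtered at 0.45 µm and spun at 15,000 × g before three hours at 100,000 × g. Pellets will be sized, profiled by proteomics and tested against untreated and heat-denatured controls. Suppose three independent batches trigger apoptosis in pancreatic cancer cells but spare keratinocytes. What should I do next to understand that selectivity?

Hairy roots begin as a bacterial infection, and any outer membrane vesicles from surviving Agrobacterium would pass your filter and pellet with the plant vesicles. To explain the activity, however, the bacteria would need to contribute substantial material to all three batches. That is unlikely after weeks of subculture on cefotaxime with the drug still present, and a thriving population would usually cloud a sugar-rich medium within ten days. Your spins and filter remove stray cells, and including Agrobacterium sequences in the planned proteomics search will show any appreciable contribution. I would proceed with these as plant vesicles.

First, run dose-response and time-course experiments in both cell types under matched serum and density conditions, to measure how wide the selective window is. Add further pancreatic cancer lines and non-malignant pancreatic duct cells, recording growth rates, to distinguish cancer selectivity from differences in tissue origin or proliferation.

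Next, compare uptake of labelled vesicles. Greater uptake by the cancer cells would suggest selective delivery, which you can test by inhibiting macropinocytosis, often very active in KRAS-mutant cells. Similar uptake would point towards different sensitivity to the cargo.

Then confirm that activity follows the vesicles through size-exclusion chromatography, and identify the active component. Heat sensitivity would suggest a protein or a need for intact structure, while heat resistance would favour metabolites such as Salvia terpenoids. Finally, compare caspase-8, caspase-9 and mitochondrial depolarization early after treatment to find where the two responses diverge.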